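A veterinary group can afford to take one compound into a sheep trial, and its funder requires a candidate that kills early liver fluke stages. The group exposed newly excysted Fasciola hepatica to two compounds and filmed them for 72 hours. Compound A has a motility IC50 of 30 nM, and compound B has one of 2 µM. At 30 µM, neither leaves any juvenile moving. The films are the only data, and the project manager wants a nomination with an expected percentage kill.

**Question 1. Which compound do these results show to be the better killer?**

They cannot settle that. A paralysed juvenile looks as still as a dead one, yet it can keep intact membranes and working enzymes for days, even at about a thousand times the motility IC50. A's greater potency is no guide either, since a weaker inhibitor of movement can be the more lethal compound. Nominating A on these figures could spend the trial on a compound that fails the funder's requirement.

**Question 2. What experiment should come before the nomination?**

The group needs a viability test that is independent of movement.

1. Expose juveniles to both compounds at matching doses in replicate wells. Include solvent controls and a killing control, such as a susceptible strain given 40 µM triclabendazole for 72 hours.
2. Measure motility through 72 hours against solvent controls of the same age.
3. Straight after the last reading, wash those juveniles three times in phosphate-buffered saline at 37°C.
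4. Incubate them with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness, then image both channels.
5. Confirm that solvent controls are green and killing controls are red.
6. Count green-only juveniles as viable and red-only juveniles as dead, listing ambiguous ones separately.
7. Calculate viability as 100 × viable / examined, and compare the compounds dose by dose, showing counts and replicates.

**Question 3. What should the manager be told today?**

Both compounds inhibit motility, A more potently, and survival is not determined. Evidence on how often immobile juveniles survive is too thin to supply a correction factor, so the nomination should wait for staining. A compound that leaves them green might still be useful, but drug washout and continued culture would be needed to learn whether they recover.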